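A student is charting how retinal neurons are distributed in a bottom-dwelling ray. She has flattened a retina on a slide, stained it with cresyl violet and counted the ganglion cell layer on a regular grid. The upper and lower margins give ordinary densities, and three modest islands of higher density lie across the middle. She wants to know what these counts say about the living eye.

A cell enters the count only if it is visible. At any site, observed density therefore equals pD, where D is true density and p is the fraction stained well enough to recognise.

Reading the map directly assumes that p is near one everywhere. However, leftover vitreous weakens staining, and thick vitreous can cling hardest along the central meridian, where a streak would make D greatest. If p falls to a half or a third there, the peak reads two to three times too low. If p varies along the band, one streak becomes islands. The clean margins still read correctly, so they validate nothing central. Grid spacing appears nowhere in pD, so finer sampling cannot help.

Counts alone cannot separate p from D, so she must compare staining between the islands with staining at the margins. Dark, widely spaced cells indicate low D. Faint cells indicate missing data, and she should then prepare another retina, clearing the vitreous without scraping the cell layer.

The size of this bias is inferred from limited fish material. Islands that recur in clean, evenly stained ray retinas should be accepted.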